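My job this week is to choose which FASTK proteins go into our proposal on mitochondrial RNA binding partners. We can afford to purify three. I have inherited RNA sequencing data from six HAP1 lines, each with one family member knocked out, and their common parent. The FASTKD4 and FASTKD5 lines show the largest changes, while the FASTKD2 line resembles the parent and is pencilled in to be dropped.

I should measure all six members in our parent before ranking anything, using RT-PCR and immunoblots with 143B as the FASTKD2 positive control. Some HAP1 stocks lack FASTKD2, but experience differs among labs, so ours needs testing. If it is absent, that knockout removed nothing, and the other five lines each lack two members. I would then base the shortlist on knockouts in cells expressing the whole family. I will also reblot the clones, since a relative that falls could inflate a candidate's apparent importance, and one that rises could hide it.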